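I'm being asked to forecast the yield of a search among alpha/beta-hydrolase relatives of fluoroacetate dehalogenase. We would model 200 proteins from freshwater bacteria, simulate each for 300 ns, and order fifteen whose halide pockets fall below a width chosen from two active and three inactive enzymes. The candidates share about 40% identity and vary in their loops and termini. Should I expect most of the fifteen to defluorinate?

Any forecast would hang on five examples and one local dimension, applied to proteins that differ nearly everywhere. A split among so few can be luck, and it takes no account of distant residues that influence catalysis. If that applies to our width rule, the fifteen may do no better than a random draw, with good enzymes left among the other 185.

I know that this happens in the haloacid dehalogenase family. There, neither simulated pocket compactness nor phylogeny separates defluorinators, the C-terminus contributes to specificity, and a full-length sequence classifier is the better-supported guide, although lightly validated. My proteins have another fold, so I have only a suspicion, and can't borrow that model or assume the same role for the tail.

I won't promise a majority. I'll ask first for assays of representatives from different sequence clusters, covering wide and narrow pockets, on 1 mM fluoroacetate with chloroacetate alongside. If width is useful, the unchanged cutoff should separate these new enzymes too. Once there are enough labels, I'll train a random forest on this family's complete sequences and compare it with width and nearest-homolog prediction on withheld clusters. We'll order by whichever predicts well, or for diversity if none does.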